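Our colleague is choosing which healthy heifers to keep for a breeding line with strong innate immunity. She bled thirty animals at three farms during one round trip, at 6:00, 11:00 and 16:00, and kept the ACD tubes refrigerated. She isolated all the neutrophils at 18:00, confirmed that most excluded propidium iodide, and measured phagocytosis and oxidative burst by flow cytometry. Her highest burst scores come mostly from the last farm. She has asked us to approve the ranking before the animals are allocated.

The ranking should not be approved, because the farms' samples waited twelve, seven and two hours. Neutrophils enter apoptosis in refrigerated blood, whether it contains ACD or EDTA. Burst is weaker by around six hours, and a third or more of the cells may be apoptotic by twelve. The last farm could lead simply because its blood was freshest. Her viability check cannot exclude this, since early apoptotic cells still keep propidium iodide out. Nor can regression rescue the scores, because farm and delay changed together.

She should collect again as follows.

1. Above all, start every isolation within three hours of that batch's first draw. Visit each farm on a separate morning, at the same time relative to feeding.
2. Subtract packing, driving, handover and a reserve from 180 minutes to find the time available for bleeding. Allowances of 10, 80, 10 and 20 minutes leave one hour. Hire a driver, divide the group or isolate at the farm if necessary.
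3. Log each tube's wait and make the waits similar across farms. Measured phagocytosis can shift even within three hours.
4. Stain with a granulocyte marker, annexin V and propidium iodide, removing only debris by scatter so that dying cells remain visible. Calculate viability as double-negative neutrophils divided by all neutrophils.
5. Use one stated glucose concentration in the medium. Glucose boosts burst and might conceal weak responders, so consider running both none and 7.2 mM.
6. Before the full collection, process paired tubes immediately and after the longest intended wait. Count how many preparations reach 80% viability, since a good average can hide failures.
7. Plot the new scores against delay and look for remaining drift before ranking anyone.

The three-hour limit has a narrow evidence base and is not a sharp biological boundary. She should allow longer only if her own paired tubes justify it.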